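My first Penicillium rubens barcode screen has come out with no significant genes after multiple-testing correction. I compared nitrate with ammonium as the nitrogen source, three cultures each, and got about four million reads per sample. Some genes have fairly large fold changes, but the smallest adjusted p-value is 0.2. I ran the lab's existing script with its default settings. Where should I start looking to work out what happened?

Start with the raw counts for niaD, niiA and the molybdenum cofactor genes, whose mutants should drop out on nitrate. My first suspect is noisy replicates, so also run a PCA on normalised log counts and correlate replicate fitness scores.

If one sample clusters wrongly, check its label and index, and correct or exclude it only with cause. If all scatter, suspect a bottleneck, and repeat with about 500 spores per strain and more PCR template. Mycelium from liquid culture can also scatter badly, possibly through uneven germling growth. If you used that, test whether growing on agar with each nitrogen source and harvesting new conidia improves agreement.

If the controls drop consistently, check that the script groups samples correctly, filters barcodes below about 30 starting reads and combines barcodes by gene. Try edgeR or DESeq2, since ordinary t-tests have little power with triplicates.

If the controls are abundant but unchanged, suspect too little growth or cross-feeding. Wash the inoculum, allow at least five doublings, and test a control mutant alone.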